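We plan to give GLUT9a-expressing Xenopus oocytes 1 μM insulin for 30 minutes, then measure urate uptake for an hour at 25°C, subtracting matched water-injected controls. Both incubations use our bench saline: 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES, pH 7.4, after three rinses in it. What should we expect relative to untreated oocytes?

Native urate uptake is the obvious worry, but your water-injected groups account for it. A subtler issue is your reliance on the cell's own receptor, since a routine bath can keep a host's response too small to see. For oocyte insulin responses, external K⁺ does this, probably by restraining signalling. The 2 mM in ND96 can make GLUT9a look unresponsive.

Your recipe, however, contains no potassium, and you rinse into it before adding hormone and stay in it through uptake. These are conditions under which the response shows clearly. Expect roughly two and a half to three and a half times the untreated uptake in this saline, and run the experiment as written.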